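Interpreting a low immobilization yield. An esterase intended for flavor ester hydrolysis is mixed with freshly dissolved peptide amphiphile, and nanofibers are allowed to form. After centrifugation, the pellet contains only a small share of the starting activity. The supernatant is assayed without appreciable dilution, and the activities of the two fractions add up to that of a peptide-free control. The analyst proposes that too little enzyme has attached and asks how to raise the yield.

Such data arise because centrifugation divides the enzyme between a bound fraction and a dissolved one. The activity of each depends on how much enzyme it holds and how well that enzyme works. A weak pellet can therefore reflect either scarce enzyme or impaired enzyme.

Impairment is a concern when unassembled amphiphile inhibits the protein, as some cationic peptides do with RubisCO. Activity then disappears from the overall balance, and the remedy is to load finished structures that have been freed of monomer. In this example, however, the balance closes. The esterase has passed through fresh peptide and remains active in the very liquid that contains the residual monomer. The analyst's diagnosis of poor capture is correct, and ordinary optimization can proceed with enzyme present during assembly.

1. Compare the enzyme's isoelectric point with the buffer pH. Favor opposite charges on protein and fiber, adjusting pH within the range the enzyme tolerates. Reduce unnecessary salt, which screens the attraction.
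2. Hold the peptide at one concentration, typically 2.5–5 mM for fibers, and prepare a series of enzyme concentrations. Include a soluble control for each.
3. Allow assembly to finish, and verify by electron microscopy that fibers are plentiful.
4. Collect them at approximately 400,000 g for one hour at 4 °C. Assay both fractions, multiplying activity per milliliter by volume to obtain totals.
5. Express recovery as the pellet total divided by the control total. To obtain active enzyme per unit of support, divide the pellet total by both the soluble enzyme's specific activity and the fiber mass.
6. Select the highest load that leaves little enzyme in solution. A plateau in bound activity indicates saturation and calls for more fiber. Poor capture at every load suggests weak affinity and calls for revisiting the charges.
7. Establish that the chosen preparation keeps its activity after washing in as much as 300 mM salt, and that a second peptide batch behaves similarly.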